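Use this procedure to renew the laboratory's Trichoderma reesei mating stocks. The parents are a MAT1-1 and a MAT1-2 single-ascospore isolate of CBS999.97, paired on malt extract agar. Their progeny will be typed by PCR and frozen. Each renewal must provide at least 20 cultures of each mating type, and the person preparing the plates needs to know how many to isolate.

1. Confirm the parents from the stock records, because the expected ratio depends on them. RutC30 crossed with A2 returns only about a quarter MAT1-2, and other crosses with mutagenized, rearranged or divergent parents normally call for typing about 100 unselected progeny first. Here both parents come directly from CBS999.97, with no mutagenesis and no second lineage.

2. Assume 1:1 segregation and omit the pilot. Although CBS999.97 carries a rearrangement, practical experience is that its own progeny divide evenly between the mating types.

3. Set the total at 55 viable isolates. Dividing 20 by one half gives 40, but chance would usually leave one type short at that size. The extra 15 give better than 95% assurance of meeting both targets.

4. Transfer well-separated germlings individually, so that each culture comes from one ascospore. Replace failed transfers, because the calculation counts living cultures.

5. Run the PCR with both parents included, to confirm that each allele can be detected. Then freeze 20 cultures of each type.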